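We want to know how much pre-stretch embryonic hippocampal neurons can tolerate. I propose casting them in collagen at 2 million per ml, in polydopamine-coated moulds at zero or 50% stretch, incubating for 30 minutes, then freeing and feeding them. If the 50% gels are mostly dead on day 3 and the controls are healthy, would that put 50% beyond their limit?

You'd be assigning a limit to the cells while testing just one state of the material around them. How much of a mould's movement reaches a cell probably depends on whether that material flows or holds together.

Yours will have set, and is likely to convey the recoil to the neurons. I would expect the deaths you describe, though their mechanism is unproven. Blaming the percentage alone would make you discard a usable strain and perhaps keep a harmful schedule.

You could conclude only that 50% is harmful after setting. Released as fibrils begin to form, it gives surviving, aligned neurons, so timing matters more than magnitude. Add a 50% group loaded ice-cold, freed after about five minutes at room temperature, and then gelled for 30 minutes at 37 °C. Compare all three groups on day 3, and use early release for your working cultures.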